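Dear colleague,

A plant biologist would naturally assume that a glowing root cell made its own fluorescent reporter, especially one designed to stay inside an internal compartment. But some of the red reporter mCherry can remain loose and pass next door, so the gene's territory looks too wide.

Neuroscientists face something similar when they tag fresh protein with puromycin. A brief pulse confined to cell bodies can light up faraway axons, perhaps through transport of tagged protein or spread of the reagent. Either method can mistake a destination for a source. That brings me to your proposal.

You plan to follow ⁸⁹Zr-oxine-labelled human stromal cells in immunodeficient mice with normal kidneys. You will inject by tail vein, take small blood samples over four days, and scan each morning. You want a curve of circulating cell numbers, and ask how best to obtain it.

Your curve assumes that label and bearer stay together for days. Once a label can travel alone, finding it somewhere no longer puts the bearer there. Dying cells are your bright root cells, and blood and bone receive their escaped zirconium. You could overestimate blood exposure severalfold, and mistake the leakage for persistence.

You cannot confine the label with a divided chamber, as neuroscientists can, and controls will merely document its escape. Have the mice excrete it. Start deferoxamine half an hour before the cells, at 50 mg/kg into muscle, and continue three times a day until imaging ends. It removes most of the excess and appears not to rob live cells. Had you chosen ⁶⁸Ga, I would recommend deferiprone. Then compare your blood curve with donor-specific qPCR, expressed in the same units. The ratio of their areas should approach one.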